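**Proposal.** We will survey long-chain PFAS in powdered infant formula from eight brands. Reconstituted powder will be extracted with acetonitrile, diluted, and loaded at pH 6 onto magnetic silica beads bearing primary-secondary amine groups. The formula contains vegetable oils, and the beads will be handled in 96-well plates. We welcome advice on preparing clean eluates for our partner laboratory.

**Review.** Removing oil after capture would mean washing the material that holds your analyte. A wash changes the conditions responsible for retention, so contaminant and target may leave together. Soil chemists lose carbon this way when rinsing salt from mineral fractions, probably because the particles disperse. Your beads correspond to their minerals and your oil to their salt, and the equivalent loss could make a contaminated brand look acceptable.

With milk, a related sorbent, Fe3O4-PSA, releases long-chain PFAS into plain acetone in 30 seconds. Amine groups therefore don't guarantee that PFAS will survive an organic wash as they do on anion-exchange cartridges. Your beads may differ, so test them.

Freeze extracts at −20 °C for an hour and filter before loading. From spiked and unspiked formula, collect the loading liquid, acetone and then ammoniated methanol. Add labelled standards after elution, and measure each. If the acetone contains the spike, make it your eluate and ship it in fluoropolymer-free containers.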